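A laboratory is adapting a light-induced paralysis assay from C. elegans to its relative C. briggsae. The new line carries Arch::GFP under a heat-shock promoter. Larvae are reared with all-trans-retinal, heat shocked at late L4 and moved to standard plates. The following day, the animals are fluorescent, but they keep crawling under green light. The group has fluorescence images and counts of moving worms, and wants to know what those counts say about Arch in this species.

The counts can be interpreted by working out what makes a worm stop.

First, only Arch bound to retinal pumps protons, so:

working Arch = total Arch × fraction loaded.

GFP reports the first factor alone. Choosing brighter worms cannot help when the second is near zero.

Second, total Arch builds slowly. In C. elegans, activity is slight at 6 hours after induction and nearly full at 12 hours.

Third, loading needs free retinal, which appears to become insufficient within about 6 hours of withdrawal. Retinal eaten before induction therefore dwindles before much protein exists. The product of the two factors stays near zero, giving essentially no paralysis. Even three more hours of feeding after heat shock is too little.

Fourth, existing Arch loads in about 3 hours, and loaded Arch keeps working for at least a day. It follows that feeding must overlap with accumulated protein. These counts cannot yet show that Arch fails in C. briggsae.

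The procedure follows from that requirement:

1. Seed plates with bacteria containing 500 µM retinal.
2. Heat shock late L4 larvae at 37°C for 30 minutes, and recover them on those plates at 20°C in the dark.
3. Test at 12–24 hours, since responses largely fade by three days. Delay any move to plain plates until 24 hours.
4. Calculate 550 nm intensity as power divided by illuminated area, and run a series up to 11–16 mW/mm², where nearly all loaded C. elegans should stop.
5. Include groups fed retinal continuously and never fed it. Early withdrawal should resemble the latter.
6. Feed the existing nonresponders retinal for 3 hours and retest. Restored paralysis points to missing cofactor.

These timings rest on limited behavioral evidence in C. elegans, so confirm them with a C. briggsae time course. Continued crawling also does not exclude weak silencing.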